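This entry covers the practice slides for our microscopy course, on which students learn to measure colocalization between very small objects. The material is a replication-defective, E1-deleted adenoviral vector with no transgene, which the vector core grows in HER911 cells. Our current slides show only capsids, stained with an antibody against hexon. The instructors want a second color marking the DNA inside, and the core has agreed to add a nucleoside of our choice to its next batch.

1. Send the core 5-vinyl-2′-deoxyuridine (VdU). The familiar ethynyl-deoxycytidine gives no useful viral DNA labeling in HER911 or HEK293 cells, so a batch could grow well and still yield blank slides.
2. Obtain acridine orange–6-methyl-tetrazine (AO-6MT). It slips between base pairs and reacts rapidly there, whereas standard tetrazine dyes cannot be relied on to reveal VdU.
3. Request a coverslip pilot with up to 50 µM VdU to avoid wasting a batch. Signal must overlap viral DNA-binding protein and exceed an infected, probe-only control. Check infectious yield against unlabeled cultures too.
4. Have VdU present from hour 4 through harvest, because capsids preferentially receive DNA made late.
5. Attach purified particles to polylysine glass, fix for 15 minutes in 3% paraformaldehyde, and quench for 10 minutes in 25 mM ammonium chloride. Skip heating, which this probe does not need.
6. Stain hexon red or far-red, since acridine orange occupies the green channel. Then apply fresh AO-6MT, 50 µM in PBS, for 4 hours at 37°C.
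7. Record the share of hexon spots above a threshold set with identically stained unlabeled particles, because labeling may be incomplete.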